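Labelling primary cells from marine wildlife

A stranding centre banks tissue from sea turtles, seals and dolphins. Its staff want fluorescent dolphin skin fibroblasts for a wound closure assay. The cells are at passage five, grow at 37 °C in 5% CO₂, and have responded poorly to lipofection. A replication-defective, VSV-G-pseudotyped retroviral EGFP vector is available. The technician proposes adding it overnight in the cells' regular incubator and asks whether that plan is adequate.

The plan is sound. A separate infection temperature is useful for cells kept cool, such as turtle fibroblasts at 26 °C, because mammalian retroviral vectors perform poorly there. These dolphin cells already live at 37 °C, so their own incubator suits the vector. At biosafety level 2, treat cultures at about 40% confluence with equal volumes of filtered supernatant and complete medium, plus 4–8 µg/mL polybrene. Leave them in that incubator for about 16 hours, replace the medium, and assess fluorescence around the third day.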